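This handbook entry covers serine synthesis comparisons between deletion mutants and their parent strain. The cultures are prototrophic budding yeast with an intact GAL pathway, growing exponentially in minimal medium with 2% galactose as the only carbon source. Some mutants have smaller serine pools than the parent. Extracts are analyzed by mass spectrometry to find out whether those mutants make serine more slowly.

Galactose-adapted yeast feed this sugar rapidly into glycolysis. Mammalian cells do so slowly, which is why their serine comparisons call for a brief labeled glucose spike. Here, label the growth sugar as usual.

1. Transfer cells quickly into matching medium containing [U-¹³C₆]galactose, which preserves their carbon source.
2. Quench replicates over the first several minutes, because these pools label quickly.
3. Confirm strong, similar 3-phosphoglycerate labeling, so that precursor differences cannot explain the result.
4. Compare natural-abundance-corrected serine M+3 time courses alongside pool sizes, since both determine the inferred synthesis rate.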